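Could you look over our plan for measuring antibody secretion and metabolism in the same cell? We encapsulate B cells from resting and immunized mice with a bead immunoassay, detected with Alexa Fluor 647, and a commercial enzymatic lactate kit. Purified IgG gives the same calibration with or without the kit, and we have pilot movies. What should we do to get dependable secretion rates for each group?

Total fluorescence in a sealed droplet is not necessarily conserved. With lactate reagents present, some live B cells destroy Alexa Fluor 647 fluorescence, apparently by oxidation. Depending on immunization and timing, this can affect a modest minority or more than half of the cells. Purified standards cannot reveal it.

Prepare four runs, including your most activated cells in the first three.

1. Run cells with beads and probe alone to establish reference loss and secretion.
2. Run the same preparation with the complete mix, using nearby empty droplets to assess photobleaching. These first two runs matter most.
3. Repeat the complete mix with about 10 mM N-acetylcysteine, given for 30 minutes beforehand and included in the droplets. This is only diagnostic, since it may disturb the cells and lactate chemistry.
4. Add lactate to cell-free complete mix to see whether the reaction alone fades the dye.

Image roughly every ten minutes throughout the assay. Before calculating secretion, extract whole-droplet intensity I, because the bead-to-droplet ratio can look normal while dye disappears. For every occupied droplet, compute:

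Loss (%) = 100 × (first I − lowest subsequent I) / first I.

Flag values above the median plus three standard deviations of occupied droplets in run 1. Inspect them for tracking or stitching errors, and confirm that the scavenger brings flagging back to baseline.

Report each group's flagged fraction, entering those cells' IgG as unmeasurable rather than zero. The remainder will lean toward lower lactate release and, less certainly, higher IgG secretion. Estimate the selection bias by comparing their secretor frequency and rates with run 1. If fading is common, use run 1 for population IgG.

The evidence is limited to one dye and kit with mouse B cells, so test any substitute dye this same way. A role for NADPH oxidase is unproven and would need inhibitors or knockouts to confirm.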